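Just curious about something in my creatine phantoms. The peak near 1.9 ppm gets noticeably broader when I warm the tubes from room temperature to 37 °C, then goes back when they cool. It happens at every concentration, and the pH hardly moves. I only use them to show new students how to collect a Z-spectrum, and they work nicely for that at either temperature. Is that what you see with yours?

Yes, that is normal for creatine, and your phantoms are fine. The guanidinium protons at 1.9 ppm exchange with water faster as they warm, going from a few hundred times per second at room temperature to roughly a thousand at 37 °C near neutral pH. Their shorter stay on creatine broadens the peak, and cooling reverses it. The rate depends mainly on temperature and pH, which is why every concentration behaves alike.

Scanning a warm tube beside a cool one would make a nice demonstration of exchange rates for your students. Just refrigerate them between sessions, since warmth speeds the conversion to creatinine.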